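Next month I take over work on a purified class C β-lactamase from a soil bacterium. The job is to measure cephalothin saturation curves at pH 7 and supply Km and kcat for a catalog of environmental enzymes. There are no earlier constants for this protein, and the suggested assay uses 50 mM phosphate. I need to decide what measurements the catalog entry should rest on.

One buffer won't be enough. Phosphate competitively inhibits the class A enzyme KPC-2 at pH 7, raising Km severalfold, but that isn't established for class C. I can't assume that HEPES is harmless either, since concentrated HEPES also raises KPC-2's Km. I'll collect replicated curves across 10 to 100 mM of each buffer, at one pH, with NaCl equalizing ionic strength. If Km and kcat stay flat in phosphate, I'll keep it. If they shift, I'll report them as dependent on the mixture and list the exact conditions for each value.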